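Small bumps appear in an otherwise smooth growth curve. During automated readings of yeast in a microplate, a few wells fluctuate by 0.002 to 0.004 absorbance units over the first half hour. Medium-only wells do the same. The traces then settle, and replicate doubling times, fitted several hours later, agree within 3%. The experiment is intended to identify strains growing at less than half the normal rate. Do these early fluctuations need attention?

No, you can carry on as you are. Fluctuations of 0.002 to 0.004 are close to ordinary plate reader noise, and their appearance in medium-only wells shows that they aren't coming from the yeast. They most likely reflect the plate warming up, with slight condensation or tiny bubbles clearing.

They also end hours before the data you fit. Your replicates agree within 3%, while a strain growing at less than half the normal rate will take more than twice as long to double, so you have a very wide margin.

Leave the first half hour out of the fits and keep it in the raw data. If your analysis uses each well's first reading as its blank, use the settled medium-only readings instead, since a small offset matters most at low density. Choose the fitting window by absorbance range rather than clock time, and run long enough for slow strains to pass through it, so that a long lag isn't mistaken for slow growth.

I'd only revisit the bumps if they grew much larger or began to extend into the fitting window.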